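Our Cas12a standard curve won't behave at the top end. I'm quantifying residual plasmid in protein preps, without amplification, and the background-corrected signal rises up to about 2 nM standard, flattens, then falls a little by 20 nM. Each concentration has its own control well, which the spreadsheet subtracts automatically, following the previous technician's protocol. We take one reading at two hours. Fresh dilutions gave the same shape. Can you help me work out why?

The plateau is most likely reporter exhaustion: by two hours, everything above about 2 nM has cut all the reporter. That can't produce a fall by itself, so I suspect you're subtracting a control that rises with plasmid concentration.

Plot the raw test and control readings separately, and check exactly what goes into the controls.

1. If the tests plateau while the controls climb, subtraction is making the dip. Activated LbCas12a can slowly cut a "nuclease-resistant" control reporter, even one that is fully phosphorothioate or 2′-O-methyl. This varies between labs, so if you use one, check it with and without target. A rising no-enzyme control suggests nuclease or fluorescence from the standard. Subtract a no-target blank with the normal reporter instead.

2. If the raw tests fall too, excess DNA may be competing with the reporter, or the stock may carry an inhibitor such as EDTA. Match the buffer across standards and dilute into the lower range.

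3. If both are flat, check the spreadsheet for shifted cell references.

Next run, read every minute or two and fit initial slopes, using twofold dilutions down from 2 nM. Include a well of DNase-digested reporter, since a plateau at that level supports exhaustion, provided the detector isn't saturated. If you need a single reading, choose a time when the top standard is still rising linearly.

Run preps at two dilutions, one also spiked to check recovery, and repeat any earlier samples that read near the plateau, as they may be underestimates.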